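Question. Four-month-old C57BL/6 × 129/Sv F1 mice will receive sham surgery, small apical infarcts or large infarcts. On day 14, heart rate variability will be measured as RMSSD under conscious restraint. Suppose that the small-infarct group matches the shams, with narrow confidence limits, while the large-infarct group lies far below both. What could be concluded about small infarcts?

Model answer. An unchanged reading can mislead when controls are already as low as the measure goes. That can happen in restrained C57BL/6 mice, probably through sympathetic predominance, though reports are mixed and each laboratory should check its own range.

These mice, however, are hybrids, which can start three to four times higher and fall by 60–80%, at the price of losing about half after large infarcts. The large-infarct group itself supplies the check, because it would show that RMSSD has ample room to decline in this setup. Read the result as usual: small infarcts cause little or no reduction on day 14. Report the difference with its confidence interval.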